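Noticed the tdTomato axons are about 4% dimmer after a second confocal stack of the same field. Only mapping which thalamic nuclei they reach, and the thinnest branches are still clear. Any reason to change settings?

No, keep your settings. A 4% drop after a second stack is minor bleaching, and your map depends on whether axons are present in a nucleus, so it won't change while the thinnest branches remain clear.

For the remaining sections, a few habits will preserve that margin:

1. Find and focus at low laser power, or use the counterstain, since lingering in live view can cost more signal than the stack itself.
2. Take a low magnification overview first, with DAPI or a fluorescent Nissl stain if you have one, so that each stack can be placed against the atlas.
3. Store the slides flat in the dark at 4 °C so you can revisit borderline nuclei.

I'd only reconsider if you needed many more passes through one field and fine branches began to disappear. In that case, reduce averaging or laser power first. If you later want to compare intensities between nuclei, use the first stack from each field, taken with identical settings.

As you score each nucleus, look for branching and boutons. Smooth, straight axons in bundles may just be passing through on their way to another target.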